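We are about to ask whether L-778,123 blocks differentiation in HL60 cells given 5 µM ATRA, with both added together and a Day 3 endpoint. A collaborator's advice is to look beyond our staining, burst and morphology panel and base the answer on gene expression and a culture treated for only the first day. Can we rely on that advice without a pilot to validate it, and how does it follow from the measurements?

Yes. Your cells, drug, ATRA dose and timing are those in which the effect is established, so you can use the approach directly.

Begin with how the usual signals arise. ATRA induces granulocytic mRNAs. Their proteins must then be made and displayed to give surface staining, and the oxidase must be assembled and triggered to give a burst. The nucleus must also remodel to form lobes. Inferring failed induction from low signals assumes that these other steps remain intact.

Under continuous L-778,123 that inference fails. Surface CD11b is low, the burst is impaired and segmentation is nearly absent, while granulocytic transcripts are strongly induced.

The first step is therefore to measure the transcripts themselves. Set up untreated, drug-only, ATRA plus vehicle and ATRA plus drug cultures. On Day 3, run RT-qPCR for ITGAM, ITGB2 and JAML, normalize to a stable reference, and express each relative to untreated cells. Drug alone shows any effect independent of ATRA, and ATRA plus vehicle shows normal induction.

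The second step follows because abundant RNA does not establish function. Continuously treated cells might still be reversibly arrested after transcription. Give a parallel culture 5 µM ATRA and drug for 24 hours, wash out both, and grow it for another 48 hours in fresh medium. Handle an ATRA-only pulse identically, since comparison with continuous ATRA would change two things at once. Stain both and test their burst on Day 3. Surface markers and a functional burst develop in the drug-pulsed cells.

The third step is to count lobes separately. The drug disrupts a first-day remodeling event separable from differentiation, so washed cells remain about as unlobulated as continuously exposed ones. Round nuclei do not mean that the wash failed.

Skip the pilot, put these six conditions in the main experiment, and draw your conclusion from its transcripts and washout.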